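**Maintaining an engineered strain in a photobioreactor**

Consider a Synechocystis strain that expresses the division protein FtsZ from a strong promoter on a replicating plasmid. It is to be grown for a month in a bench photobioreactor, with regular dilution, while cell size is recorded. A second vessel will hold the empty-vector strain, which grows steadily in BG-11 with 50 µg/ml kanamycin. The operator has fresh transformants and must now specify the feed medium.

The feed may need only about a tenth of the control's kanamycin. Excess FtsZ disrupts division, and stronger selection probably favors cells with more plasmid copies and hence more protein. This mechanism is unconfirmed, and the estimate rests on limited experience with another cyanobacterium, so establish the dose in flasks first.

Start the stock near 3 µg/ml. Prepare twofold dilutions from 50 to about 1.6 µg/ml, and inoculate one set with the expressing strain and another with plasmid-free cells. Subculture several times, pelleting a sample at every transfer. A blue supernatant means that lysed cells have released phycobiliproteins. The transfers are essential, because first-passage growth can suggest a dose about four times higher than the strain can sustain.

Make up the feed at a concentration that allows repeated growth and plasmid retention without lysis. If plasmid-free cells also survive there, use shorter runs from early-passage stocks and test often for the plasmid. Supply both vessels with the same feed, and confirm by immunoblot that FtsZ exceeds the control level.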